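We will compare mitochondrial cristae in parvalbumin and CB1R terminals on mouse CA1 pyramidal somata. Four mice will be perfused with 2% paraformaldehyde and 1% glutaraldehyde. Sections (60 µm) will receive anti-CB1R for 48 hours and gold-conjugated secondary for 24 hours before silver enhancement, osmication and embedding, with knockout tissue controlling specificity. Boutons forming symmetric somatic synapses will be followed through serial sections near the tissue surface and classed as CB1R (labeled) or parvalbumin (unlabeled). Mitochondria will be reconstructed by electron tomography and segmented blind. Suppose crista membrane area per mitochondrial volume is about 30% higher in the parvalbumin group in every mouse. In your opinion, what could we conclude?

I first wonder about the parvalbumin group, because it is defined by the absence of label. It could include other interneuron types, or CB1R boutons missed because 1% glutaraldehyde limits antibody access. However, symmetric synapses on CA1 pyramidal somata come overwhelmingly from parvalbumin basket cells and CCK basket cells bearing CB1R. If other types made up roughly 5% of the unlabeled group, they would need about seven times the crista density to create a 30% difference by themselves, which is implausible.

I also expect few missed CB1R boutons. These terminals carry abundant receptor, sampling is near the surface where reagents penetrate best, and serial sections give repeated chances to see particles. The knockout tests specificity rather than sensitivity, but any missed boutons would tend to make the groups more alike. If a tenth of the unlabeled group were really CB1R terminals, a true difference of about 33% would read as 30%.

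Could the labeling itself distort the measurement? Silver particles can cast streaks in tomograms, but most lie along the plasma membrane, and they would have to hide nearly a quarter of the crista membrane to explain the result. That seems unlikely. Both bouton types also share the same tissue and processing, so fixation and shrinkage should affect them similarly.

I would conclude that mitochondria in parvalbumin basket terminals on CA1 pyramidal somata have about 30% more crista membrane per unit volume than those in CB1R terminals, noting that parvalbumin identity was inferred by a well-founded exclusion. This fits a greater capacity for oxidative ATP production in fast-spiking cells, although the anatomy does not measure respiration or show that firing causes the difference.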